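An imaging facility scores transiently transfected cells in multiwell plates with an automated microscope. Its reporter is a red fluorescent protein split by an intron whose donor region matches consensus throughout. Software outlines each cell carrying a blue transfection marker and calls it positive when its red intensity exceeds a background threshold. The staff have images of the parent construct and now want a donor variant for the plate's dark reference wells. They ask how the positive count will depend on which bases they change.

Start with how one cell becomes positive. Let N be its number of active plasmids, s the yield of correctly spliced message relative to the parent, and k the fluorescence per parent plasmid. In a simple model, signal above background is F = k × N × s.

The software counts the cell when F exceeds a threshold T. The positive fraction is therefore the fraction of cells with N > T / (k × s).

Transfection gives many cells a large N, placing them far above threshold. A cell that would be a hundredfold above T remains positive until s falls to one hundredth. Emptying the positive class thus requires s to be very small.

Next consider s. U1 pairs across the donor region, including the last exon base and intron positions three to six. Consensus flanks probably preserve enough pairing to tolerate a change at either of the first two intron bases. Combined with large N, this predicts a substantial positive population, possibly near the parent's, even though the same change could cripple a natural gene. A second hit removes that tolerance.

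The procedure follows from this.

1. Confirm that both flanks and the donor dinucleotide match consensus.
2. Make several dark candidates by changing both donor bases. One donor change plus an altered flank is an alternative.
3. Transfect candidates, single mutants, and parent in separate wells with the blue marker, and include marker-only wells.
4. Image on day three with fixed exposure and threshold. Calculate red-and-blue cells divided by all blue cells.
5. Keep a candidate that matches marker-only wells in both count and intensity. Intensity matters because counts can saturate while F still varies.

The model explains the behavior but does not measure s, which requires RNA analysis. The two-hit rule itself rests on flow measurements of one intron in two cell lines, so the pilot plate must confirm it for this reporter and microscope.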